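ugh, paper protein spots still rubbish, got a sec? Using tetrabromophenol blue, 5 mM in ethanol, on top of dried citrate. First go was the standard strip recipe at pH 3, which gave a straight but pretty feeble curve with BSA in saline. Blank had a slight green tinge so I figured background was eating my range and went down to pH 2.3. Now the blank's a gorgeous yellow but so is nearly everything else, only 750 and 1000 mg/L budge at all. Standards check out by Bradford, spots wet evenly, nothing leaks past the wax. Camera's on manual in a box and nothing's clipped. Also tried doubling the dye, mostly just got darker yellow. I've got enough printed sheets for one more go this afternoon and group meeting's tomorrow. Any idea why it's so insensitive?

You've most likely gone too acidic. Albumin works by stabilising the dye's blue form, and at pH 2.3 it struggles to tip the balance, so extra dye just adds yellow. A green blank is fine if the slope is good.

For the original feeble curve, I'd suspect these, in order:

1. Even pH 3 was too low. On filter paper this dye can be two to three times as sensitive near pH 4, possibly because the wet spot's pH differs from the stock's. The optimum may vary with your setup, so try 3, 4 and 5, keeping the dye at 5 mM. Use 100 to 250 mM citrate, as too much can flatten the curve.
2. There's too little protein per spot. Try two or three sample additions, drying between them and treating blanks identically.
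3. Chloride is competing with dye binding. Compare BSA in water and saline, though your final standards must match your samples. Buffered ones like urine may need 500 mM citrate at pH 4, or a return to pH 3.

Before using any sheets, reanalyse your pH 3 photos in the red channel as log10(blank/sample), since greyscale dilutes the signal.

Then run 0, 100, 300 and 1000 mg/L in duplicate at each pH, adding the loading and water comparisons at pH 4 only. Dry the citrate fully before adding dye, and photograph at 15 minutes. Pick the biggest gap between 0 and 300 relative to scatter, and save one sheet for a full curve to check linearity. Punched paper discs will do if you run out.

If nothing improves, show the linear pH 3 curve tomorrow. Commercial dipsticks only register a trace at around 150 mg/L, so a modest response is normal.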